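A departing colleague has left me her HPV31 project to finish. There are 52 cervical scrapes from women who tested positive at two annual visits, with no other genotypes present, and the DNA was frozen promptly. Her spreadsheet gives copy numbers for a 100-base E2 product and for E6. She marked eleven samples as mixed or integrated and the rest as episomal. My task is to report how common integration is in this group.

Eleven may be an undercount. What her other 41 results tell me is that one tiny piece of E2 is still there. A virus that opened in E1 or L2 would have produced the same numbers, so I'm relabeling them "no E2 disruption detected."

To see those breaks, I need amplicons that cross them. That means five HPV31 probe assays, each 1–2 kb, laid end to end from E1 through L1, and a new E6/E7 reference of about the same size. After checking DNA integrity, I'll run all 52 samples with prolonged extension, separate reactions and a standard curve confirming each assay's efficiency.

For each woman I'll record the minimum tile-to-reference ratio, since a mean would wash out a lone break. Values of 0.1–0.9 count as mixed and lower ones as integrated. If intact controls processed alongside scatter below 0.9, I'll move that limit down.

I'll also work out load as 2 × E6/E7 ÷ a single-copy host gene, and mark negatives with several dozen or more copies per cell as uncertain. Some samples will go for junction sequencing before I report the frequency.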